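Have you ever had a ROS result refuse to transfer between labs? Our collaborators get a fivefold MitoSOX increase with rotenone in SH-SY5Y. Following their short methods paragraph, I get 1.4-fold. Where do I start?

Start with dye concentration and the order of staining and treatment. ROS results often transfer poorly because short methods omit such details, so ask for your collaborators' bench protocol and raw files, including unstained cells.

I'd check these, in order:

- Loading may differ. Excess MitoSOX raises the baseline, and prolonged rotenone treatment can reduce uptake. Try 1 and 2.5 µM for 20 minutes at 37°C, wash, then give 1 µM rotenone for 30 to 60 minutes.
- The analysis may differ. Dying cells can be very bright, and means, medians and background subtraction give different ratios. Run their files through your live-cell gates, and compare lasers and filters.
- A reagent may have deteriorated. Oxidized dye brightens controls, while rotenone degrades in light and can precipitate. Make both fresh.
- The cells may differ. SH-SY5Y responses depend on differentiation, passage, density and medium, so match these, especially glucose and pyruvate.

The quickest clue is each lab's vehicle signal relative to unstained cells. If yours is much higher on comparable optics, suspect overloading or oxidized dye. If it is similar, look at treatment and cells.

Should the gap survive their full protocol, get a vial of their cells and run it beside yours with the same reagents. If only theirs responds, use that stock. If neither does, watch them run the assay, even by video.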